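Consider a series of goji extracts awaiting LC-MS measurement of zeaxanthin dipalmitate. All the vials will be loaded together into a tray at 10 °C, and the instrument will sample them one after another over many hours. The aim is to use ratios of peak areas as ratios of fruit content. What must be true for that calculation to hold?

Within the detector's linear range, area is A = k × C × f(t), where k is the response factor, C the prepared concentration and f(t) the fraction of signal remaining after t hours. An area ratio equals a concentration ratio only when k and f cancel.

For this ester in goji extract, each hour at 10 °C removes roughly a tenth of the signal, probably through slow crystallization. Approximating f(t) as 0.9^t, a vial that waits four hours reads about two thirds as high as an identical vial injected immediately. Different waits therefore prevent cancellation.

At 20 °C, f stays near one. So set the tray to 20 °C, and inject in 2:1 ethanol:methyl tert-butyl ether by volume to dissolve the ester well.

Is that certain to work? You can rely on it to remove the cold loss, and with amber vials and butylated hydroxytoluene in the extraction, signals remain acceptably stable for about a day. It does not remove measurement scatter, which can reach about a fifth between injections on consecutive days. Put the extracts you want to compare into a single day's run at 20 °C.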